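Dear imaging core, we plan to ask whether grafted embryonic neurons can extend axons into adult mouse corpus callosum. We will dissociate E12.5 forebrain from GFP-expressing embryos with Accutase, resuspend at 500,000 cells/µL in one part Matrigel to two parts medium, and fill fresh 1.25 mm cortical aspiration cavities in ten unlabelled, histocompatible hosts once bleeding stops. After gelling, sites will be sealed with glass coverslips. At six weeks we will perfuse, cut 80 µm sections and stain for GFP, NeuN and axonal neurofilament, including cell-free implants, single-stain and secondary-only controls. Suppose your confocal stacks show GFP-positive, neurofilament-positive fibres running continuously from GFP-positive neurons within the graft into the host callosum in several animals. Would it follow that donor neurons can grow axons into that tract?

For those images to mislead us, either the green fibres would have to belong to something other than donor neurons, or the tract would have to be something other than host callosum. We can start with the signal. Injured brain contains autofluorescent debris and macrophages, but cell-free implants, single stains and secondary-only sections cover that background and channel bleed-through. Debris would also struggle to imitate a long fibre attached to a neuronal cell body.

What those controls cannot exclude is host cells acquiring GFP from living donor cells, through fusion or material transfer. That would matter if we were counting isolated green cells in host tissue. Here we trace fibres from neurons inside a cavity emptied of host cortex and filled with embryonic cells. Fusion is rare, and transferred protein is unlikely to fill whole host neurons with that position and shape in several animals.

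Could a green glial process lie against an unlabelled host axon and appear double-positive? Embryonic forebrain does produce glia, and callosal axons are tightly packed, so a short segment could fool us. Continuity back to a GFP-positive neuron through confocal stacks largely answers this. Sectioning at 80 µm will cut many fibres, but that mainly loses true examples, and we are considering those that remain traceable.

Then we have the anatomy. Aspiration could reach or injure the white matter, putting graft directly against callosum, and fibres confined to Matrigel would prove little. However, the stated observation has them leaving the graft and entering the host tract. Dissociation strips away existing long processes, so these must have grown after implantation. Injury and Matrigel may assist that growth, but we are only asking whether it can happen under these conditions.

Yes, I would accept that reading and proceed as planned. I am confident that the risk of misidentification is small, and the images would show that donor neurons can extend axons into adult callosum in this graft model.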